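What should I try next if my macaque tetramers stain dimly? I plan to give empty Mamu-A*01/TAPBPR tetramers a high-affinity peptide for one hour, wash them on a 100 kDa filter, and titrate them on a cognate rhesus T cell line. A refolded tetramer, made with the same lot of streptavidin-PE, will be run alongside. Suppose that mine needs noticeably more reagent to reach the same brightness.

Best answer: Most people would blame faded PE, but both reagents share a lot, so that is unlikely to separate them.

Look instead at the step where one binding partner must replace another in a fixed time. A stabiliser that props a site open can make even a good ligand settle in slowly. Whatever stabiliser is still attached then stays with the product through every wash.

In your tubes, that would mean TAPBPR occupying molecules that ought to be presenting peptide, and you might write off a perfectly good epitope. I can't say that Mamu-A*01 does this, as release rates vary between alleles. Mouse H-2Dd certainly does. An hour with a strong binder leaves TAPBPR on it however thoroughly you wash, and the staining EC50 is roughly 2.5-fold higher than with full loading.

So try more time, and don't count on extra peptide or warmth as a substitute. Load overnight at 4 °C with ten moles of peptide per mole of monomer, and wash as before. Compare one-hour, overnight and no-peptide samples by SDS-PAGE. If slow loading is responsible, a band at 45–50 kDa should be present after an hour and absent by morning. Repeat your titration once that band is gone.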